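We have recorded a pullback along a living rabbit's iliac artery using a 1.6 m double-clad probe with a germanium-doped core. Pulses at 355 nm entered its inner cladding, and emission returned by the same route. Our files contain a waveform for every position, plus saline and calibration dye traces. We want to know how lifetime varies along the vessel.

Taking the whole waveform's centroid wrongly counts fiber fluorescence, which shares the artery's colors. Core light is probably absorbed quickly, while cladding light barely meets the core, concentrating this background at the entrance. Arterial light travels an additional 3.2 m at about 0.2 m/ns, arriving 16 ns later. A background fraction f therefore advances the centroid by roughly 16f ns.

Bring f near zero by gating from the intervening valley through five to seven lifetimes. The baseline-corrected centroid minus the dye-calibrated delay gives the lifetime. Only one setup supports this, so confirm that gated saline is flat.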